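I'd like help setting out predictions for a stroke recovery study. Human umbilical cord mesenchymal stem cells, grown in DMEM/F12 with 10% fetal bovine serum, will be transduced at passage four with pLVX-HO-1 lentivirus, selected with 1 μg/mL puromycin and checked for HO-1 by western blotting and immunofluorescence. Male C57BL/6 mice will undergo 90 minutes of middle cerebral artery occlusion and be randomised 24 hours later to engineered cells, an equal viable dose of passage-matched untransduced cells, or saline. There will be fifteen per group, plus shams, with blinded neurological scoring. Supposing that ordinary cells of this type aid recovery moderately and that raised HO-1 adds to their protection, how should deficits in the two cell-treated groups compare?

Let's draw the comparison as two steps. Going from saline to ordinary cells gives us the moderate benefit we have assumed. Going from ordinary to engineered cells adds HO-1, along with whatever transduction and selection do to the cells. The prediction changes only if those side effects cancel the gain.

Could they? Lentiviral exposure and puromycin can stress mesenchymal cells, and if few are transduced, the survivors need extra doublings, so matching passage does not perfectly match age. But passage four is early, 1 μg/mL is an ordinary selection dose, and we are giving equal viable numbers with expression confirmed. We would need a substantial loss of potency in living, expressing cells, and nothing here points to one. An empty-vector arm would help us attribute a benefit specifically to HO-1, but its absence doesn't change the expected direction.

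We should also ask whether the score leaves room for a second improvement. If ordinary cells restored mice almost to sham performance, the two cell groups would converge. Ninety minutes of occlusion usually produces a substantial injury, though, and by 24 hours much of the infarct is established. A moderately effective treatment should leave plenty of deficit. Coarse scores may compress the gap at late time points as mice recover spontaneously, but that would not reverse the order.

We therefore predict smaller neurological deficits with HO-1 cells than with untransduced cells. Saline mice should do worst, ordinary cells should be intermediate, and engineered cells should do best among the stroke groups while remaining impaired relative to shams. The groups should start alike at randomisation and separate over the following days to weeks, with the size of the gap depending on how much protection HO-1 adds.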